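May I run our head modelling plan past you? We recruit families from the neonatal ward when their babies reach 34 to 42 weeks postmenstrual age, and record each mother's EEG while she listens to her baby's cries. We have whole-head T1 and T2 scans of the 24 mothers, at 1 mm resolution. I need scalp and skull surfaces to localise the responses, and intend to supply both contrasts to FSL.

Keep both contrasts and run Betsurf in the standard way, with `bet T1 output -A2 T2`. That command aligns the T2 with the T1 and estimates the inner skull, outer skull and scalp.

Adding T2 can damage the outer scalp fit when the head in the scanner belongs to a newborn, perhaps because the infant scalp edge is faint on that image. Your scans are of the mothers, so the babies' ages have no bearing on segmentation. In adults, T2 helps distinguish bright cerebrospinal fluid from dark bone, which is useful for the skull layer that EEG modelling requires.

Before running the batch, look through the images for movement and missing scalp. Afterwards, verify the registration and brain mask, then view every surface over the anatomy in axial, coronal and sagittal slices. Repair any holes or crossing meshes, paying attention to the frontal sinuses. Once the electrode positions sit properly on each scalp, you can assign conductivities and proceed to source localisation as usual.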